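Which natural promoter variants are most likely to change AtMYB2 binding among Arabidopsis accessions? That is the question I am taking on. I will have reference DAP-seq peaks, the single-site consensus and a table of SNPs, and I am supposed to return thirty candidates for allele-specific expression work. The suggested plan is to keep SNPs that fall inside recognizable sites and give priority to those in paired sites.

Everything depends on what I count as being inside a site. AtMYB2 forms outward-facing dimers at 0–1 bp gaps in which one half favors bases quite unlike the monomer's. A consensus filter would see only the ordinary half and discard SNPs in its partner as flanking DNA. I'd be losing half of what can be the commonest dimer site, and no later ranking would bring those variants back.

So I need matrices spanning the whole tight site. They should come from SELEX with full-length protein and 101-bp random inserts, built from enriched seeds and their single-mismatch neighbors, with both halves free to differ. I'll compare hits in real and shuffled peaks at p = 0.00001, then check that rewriting the unusual half cuts matches severalfold. The everted sites at 7–10 bp can still be found by consensus pairs.

Next I'll scan both alleles of each SNP and rank those in tight sites by the change in matrix score. Motifs predict genomic binding poorly even with dimers included, so these remain candidates. I'll drop the consensus-only filter and choose the thirty from the combined annotation.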